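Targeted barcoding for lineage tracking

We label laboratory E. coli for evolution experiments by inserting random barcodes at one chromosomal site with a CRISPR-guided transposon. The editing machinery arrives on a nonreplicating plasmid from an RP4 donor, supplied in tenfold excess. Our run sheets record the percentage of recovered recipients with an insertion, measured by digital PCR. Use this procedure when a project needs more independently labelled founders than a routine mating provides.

1. Judge runs by edited cells recovered. A PCR percentage misses deaths, and excess donors can kill through repeated mating when a vector lacks entry exclusion. Guided integration does not change this.
2. Add RP4 trbK to the transposon cargo with an E. coli promoter and ribosome-binding site. This is the key change, because recipients then make the exclusion protein and resist further mating.
3. If founders must be neutral, also test trbK in the backbone. Cargo copies persist and may affect fitness or later matings, whereas backbone protection should be transient but is unproven.
4. Remove or methylate restriction sites and avoid CRISPR targets on the plasmid, since degraded DNA cannot supply TrbK.
5. Run triplicates with and without trbK at 1:1 and 10:1. Fix duration and recipient input so that counts are comparable.
6. Counterselect donors and count total and edited recipients. Divide totals by a donor-free control to obtain survival, and reduce donors or duration if it remains low.
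7. Tune transposase expression last, then count unique barcodes, because siblings add no lineages.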